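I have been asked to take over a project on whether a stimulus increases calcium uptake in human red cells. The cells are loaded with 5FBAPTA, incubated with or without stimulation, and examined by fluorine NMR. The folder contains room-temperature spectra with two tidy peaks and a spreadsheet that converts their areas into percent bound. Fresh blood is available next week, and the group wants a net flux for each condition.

My first concern is what the spreadsheet leaves out. Around 20 °C, part of the calcium complex gives a line too wide to see, apparently because it is stuck to protein, most likely hemoglobin. I cannot assume that this loss cancels in the ratio, because the missing pool carries calcium. If it holds about a third of the chelated calcium, an apparent 20% bound really means about 27%. I will label the old fractions as probable lower bounds.

For the new samples, I will treat the cells with carbon monoxide to keep hemoglobin diamagnetic, then load for 100 minutes at 37 °C with about 4 mmol of ester per liter of cells. After taking a time-zero aliquot, I will incubate stimulated cells and matched controls at whatever temperature the experiment needs.

The next stage matters most. I must remove any gel and wash with calcium-free saline, or escaped chelator will interfere near 5.5 ppm and outside calcium will bind after lysis. Then I will lyse by freezing and thawing and collect relaxed spectra at 37 °C. Warming alone leaves the extra peak poorly defined.

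I need three fitted areas: free F at 0 ppm, bound B at 5.8 ppm, and broad P near 7.3 ppm. I will inspect the baseline correction myself so that P survives it. Spiking each lysate with a known amount of 5FBAPTA potassium salt will give me total chelator per liter of cells, C.

Chelated calcium is then C × (B + P)/(F + B + P). Its increase from time zero, divided by incubation time, is the flux I will compare with controls. This omits calcium already pumped out, and free cytosolic calcium would require Kd × B/F from intact cells.

The evidence for P's identity and size is thin, so I won't apply a fixed multiplier. I will check that it grows with calcium and ionophore, that the three peaks add up to the load, and how one lysate differs between 20 and 37 °C.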